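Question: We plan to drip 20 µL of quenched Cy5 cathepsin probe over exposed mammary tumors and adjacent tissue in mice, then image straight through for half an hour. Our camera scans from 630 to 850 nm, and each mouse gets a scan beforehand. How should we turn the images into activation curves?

Best answer: Most people would fret about autofluorescence, but your advance scans supply that spectrum. Think instead about the material you add and never remove. A detector pools all the light in its band, whatever the source. The inhibitor dynasore, for instance, shines in the green fluorescent protein channel and can fake a protein interaction. Your extra emitter is intact probe, whose residual glow would make normal tissue look active and flatten tumor contrast.

Helpfully, its spectrum can be shifted from the activated form's, so give it a separate library entry. Record it on skin immediately after application, avoiding tumor, which can activate it within a minute. Record activated probe on tumor at about 30 minutes, and subtract autofluorescence from both. Unmix with these, tissue and bare stage, using nonnegative weights, and plot the activated signal per treated area. If the separation works for your probe, skin should stay low while tumor climbs.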